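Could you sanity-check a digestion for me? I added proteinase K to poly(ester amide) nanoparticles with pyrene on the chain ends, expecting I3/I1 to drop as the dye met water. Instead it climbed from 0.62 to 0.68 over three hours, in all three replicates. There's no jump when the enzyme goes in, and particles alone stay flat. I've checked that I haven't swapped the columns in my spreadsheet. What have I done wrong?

Probably nothing. A rise is the direction to expect from these particles, and a gradual, reproducible one that needs enzyme is good evidence of digestion. Pyrene on intact poly(ester amide) particles can already read as water-like, perhaps because the backbone is polar and hydrated or the labels sit near the surface, so there was little room for a drop.

Why it climbs is less certain. I'd consider these explanations, likeliest first:

- Pyrene-bearing fragments are clustering together or entering any surfactant present, where they find a less polar environment. Hydrolysing a sample without enzyme (2 mM NaOH, 24 hours, 37 °C) should raise the ratio too.
- The dye is binding to hydrophobic patches on proteinase K. The lack of a jump doesn't exclude this, because it may need releasing first. Add extra enzyme or a little BSA to a finished digest, and a prompt further rise would show that protein binding can contribute. If so, keep the enzyme concentration fixed across comparisons.
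- The background is changing as the particles clear. Overlay the raw spectra, check that the peaks haven't shifted, and subtract a matching digest of unlabelled particles if you have them.

The quickest useful check is to repeat the run with DLS readings at zero, one and three hours, keeping the attenuator and measurement position fixed. A falling count rate without sediment supports breakdown, even if the diameter barely moves. Alongside it, run enzyme pretreated with about 1 mM PMSF for 30 minutes, plus a solvent-matched active control. If the inhibited sample stays flat, the rise needs catalysis. If it still climbs, suspect slow adsorption onto the particles.

Record out to 550 nm too, since a growing excimer band near 480 nm would support clustering. Keep reading past three hours and take an overnight point, because the ratio can peak before digestion is complete and then partly fall back. One value can therefore mean early or late digestion, so compare rates by time to the peak and don't convert the ratio into percent degraded.

To confirm chain cleavage before quoting a degradation rate, follow molar mass by SEC.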